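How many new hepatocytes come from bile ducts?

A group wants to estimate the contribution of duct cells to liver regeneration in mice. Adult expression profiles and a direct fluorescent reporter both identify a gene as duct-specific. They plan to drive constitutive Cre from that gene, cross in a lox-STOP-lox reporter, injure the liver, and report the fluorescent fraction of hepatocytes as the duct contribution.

A cell fluoresces if it or any ancestor recombined. If a fraction e was marked embryonically and a fraction d of the remainder arose from marked ducts, then F = e + (1 − e)d. Thus F approximates d only when e is negligible, which adult direct reporters cannot establish.

For Tnfrsf17 (BCMA), restricted to antibody-secreting cells in adults but transcribed in 4- to 8-cell embryos, Cre labels everything, leaving d unrecoverable.

Therefore, inspect each stage from oocyte through early post-implantation, and measure labeling in uninjured mice. If transcripts appear early, consider adult-induced CreERT2 with uninduced controls.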